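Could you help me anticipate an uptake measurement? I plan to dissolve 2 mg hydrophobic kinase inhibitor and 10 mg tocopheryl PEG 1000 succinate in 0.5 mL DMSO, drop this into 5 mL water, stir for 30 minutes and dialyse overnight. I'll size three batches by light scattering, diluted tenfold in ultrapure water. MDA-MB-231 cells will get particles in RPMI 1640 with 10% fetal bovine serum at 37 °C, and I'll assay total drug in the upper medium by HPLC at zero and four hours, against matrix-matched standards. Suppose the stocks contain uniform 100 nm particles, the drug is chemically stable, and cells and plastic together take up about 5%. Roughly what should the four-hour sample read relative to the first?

This is mostly a mass balance. Your HPLC assay measures total drug, so it counts drug in particles, in micelles, bound to serum proteins and free in solution alike. With no degradation, the concentration in the upper medium falls only if drug goes into cells or plastic, or sinks below the sampling point.

Settling of the original particles is negligible. Assuming a density of about 1.2 to 1.3 g/mL, a 100 nm particle sinks roughly 0.03 mm in four hours, in medium a few millimetres deep. Diffusion moves it roughly ten times farther than that, and slight convection mixes the well further.

Since you size them in water, it is reasonable to ask whether the particles would clump in salt and serum and then drop out. To clear much of the upper medium in four hours, they would have to grow to around a micrometre, meaning clusters of many hundreds of particles or more. Salt does that to colloids held apart mainly by charge, because it screens the repulsion. Yours are coated with the PEG chains of TPGS, supplied at five times the mass of the drug, and that steric barrier is largely insensitive to physiological salt at 37 °C. PEG also limits protein adsorption, and the albumin that does adsorb tends to keep particles apart. Some protein coating or modest growth would leave them suspended, while any drug that transfers to serum proteins stays in the sample and is still counted. There is no good reason to expect aggregation on the scale needed to move this reading.

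That leaves the 5% taken up by cells and plastic. The four-hour sample should read **about 95% of the time-zero sample**, so an initial 10 µM would come back at about 9.5 µM, with ordinary assay scatter of roughly a couple of percentage points.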